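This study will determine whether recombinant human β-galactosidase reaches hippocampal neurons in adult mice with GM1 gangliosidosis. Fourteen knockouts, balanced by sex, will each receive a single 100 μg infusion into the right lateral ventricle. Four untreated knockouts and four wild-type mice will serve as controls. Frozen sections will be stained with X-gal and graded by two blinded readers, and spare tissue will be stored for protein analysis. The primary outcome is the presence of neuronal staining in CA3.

Most investigators would assess this outcome the next day, because enzyme has spread through the brain by then. However, neuronal staining lags behind bulk spread and takes around two days to emerge. A next-day endpoint would risk classifying successful delivery as failure.

The primary analysis will therefore use nine treated mice collected at 48 hours. The other five will be collected at 72 hours. This second interval is precautionary, since the timing is supported only qualitatively and neither peak nor duration is known.

Readers will assign separate vascular and neuronal grades. An animal will count as positive when CA3 staining exceeds untreated knockout background and follows the wild-type neuronal pattern. Staining confined to vessels at 48 hours will be recorded as inconclusive pending the later group. If it persists, a 96-hour collection will precede any dose change or claim of failed uptake.

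Stored tissue will be immunoblotted for mature enzyme, about 20 kDa smaller than the precursor. A predominantly mature band will support lysosomal delivery without identifying the cells involved.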